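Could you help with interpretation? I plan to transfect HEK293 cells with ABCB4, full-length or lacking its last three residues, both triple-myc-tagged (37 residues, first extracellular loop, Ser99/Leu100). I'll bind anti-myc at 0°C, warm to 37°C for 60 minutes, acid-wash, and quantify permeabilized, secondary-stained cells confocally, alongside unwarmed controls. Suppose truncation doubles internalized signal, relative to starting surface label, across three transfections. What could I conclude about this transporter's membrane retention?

Antibody bound at 0°C marks surface ABCB4, and acid-resistant signal after warming measures how much of that cohort is inside at 60 minutes. Unwarmed controls reveal incomplete stripping, while normalizing to starting label accounts for differences in surface delivery.

A 37-residue loop insertion could impair phosphatidylcholine transport. However, the readout is trafficking, both proteins carry the same insertion, and only molecules that reached the surface are labelled. To create the difference, the tag or bound antibody would have to destabilize the truncated protein selectively. That is unlikely when the deletion lies across the membrane at the cytoplasmic tip. A transport assay would be needed only for claims about activity.

Intracellular accumulation also reflects recycling and degradation, so doubling need not mean a doubled endocytic rate. Slower recycling would still mean poorer maintenance at the surface, and slower antibody degradation alone is unlikely to give a twofold difference within an hour.

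The result would support the conclusion that the last three residues help retain ABCB4 at the plasma membrane in HEK293 cells. This fits a PDZ-type interaction through the terminal QNL motif, although it does not identify a partner or distinguish faster uptake from slower return.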